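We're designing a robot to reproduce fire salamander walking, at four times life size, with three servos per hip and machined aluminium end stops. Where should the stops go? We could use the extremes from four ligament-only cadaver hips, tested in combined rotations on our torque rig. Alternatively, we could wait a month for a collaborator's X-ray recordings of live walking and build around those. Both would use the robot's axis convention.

Best answer: With the first choice, the limits observed in a few preparations become a hard wall for a movement performed by different, intact animals.

Observed limits depend on who was sampled and how they were handled. They can therefore be too tight in one direction while leaving plenty of room in another.

Your stops could cut off hip extension late in stance. The robot would shorten its step or twist its trunk to compensate, and you might mistake that for salamander behaviour.

Dissected hips don't give an upper bound on living motion. A walking salamander can extend roughly 20° beyond them, while using only about a third of their abduction-adduction range, and cadaver extension limits can vary by more than 40°. The evidence is sparse, and individual anatomy and cautious torques are only candidate explanations, so simply adding 20° is unreliable.

Wait for the recordings. Take the endpoints of all three rotations over whole strides, check that the linkage reaches the combinations actually used, and put the stops outside those poses with mechanical clearance.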